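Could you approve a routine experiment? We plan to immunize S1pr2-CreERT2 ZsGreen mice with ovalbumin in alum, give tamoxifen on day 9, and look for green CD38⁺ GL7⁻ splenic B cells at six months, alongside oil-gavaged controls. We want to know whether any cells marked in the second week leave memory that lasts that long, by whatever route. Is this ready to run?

Your population is defined by a single driver, and such drivers often mark more cell types than advertised. That misleads when everything marked is credited to one source. S1pr2-CreERT2 is used to trace germinal centers, yet it can also label activated cells that bypass them, even with late tamoxifen. These may make up half of labeled memory. Reports vary, so anyone claiming germinal center origin should check with a division-history reporter, since isotype and antigen gates bias the sample.

You, however, are asking about persistence by any route. A green survivor from either pathway answers that equally well. Run it as written, compare with your oil controls, and report how much labeled memory remains.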